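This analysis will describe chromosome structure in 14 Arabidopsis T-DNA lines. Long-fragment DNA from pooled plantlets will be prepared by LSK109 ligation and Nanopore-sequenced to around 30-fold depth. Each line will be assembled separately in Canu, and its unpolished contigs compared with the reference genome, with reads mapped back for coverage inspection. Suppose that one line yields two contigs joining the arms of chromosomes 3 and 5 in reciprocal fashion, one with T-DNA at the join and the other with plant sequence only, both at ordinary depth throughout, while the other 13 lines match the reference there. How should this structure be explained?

Let's draw chromosomes 3 and 5, break each once, and swap the ends. We get two products, each with one new junction, and essentially no change in copy number. That matches our two contigs and their ordinary depth. T-DNA integrates through the plant's double-strand break repair, so one pair of ends can capture T-DNA while the other pair joins directly. We do not need T-DNA at both junctions.

Could we have made this artificially? Ligation can produce chimeric reads, but those are individual molecules with scattered junctions. We would need many at the same position, and then another set forming the exact reciprocal. Canu could also misjoin repeats, including T-DNA copies at separate loci, but that would not readily explain the complementary plant-only junction. The other 13 lines argue against a reference error or a generally troublesome repeat. Unpolished base errors affect the precise breakpoint sequence, but are far too small to exchange chromosome arms. We can check the existing alignments for multiple reads spanning each join into unique sequence.

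Pooling matters only for zygosity. If the plantlets carried both normal and rearranged chromosomes, we would see reads supporting the reference junctions too, and fewer crossing each new one. Ordinary depth along the arms cannot tell us that, but the junction reads can.

We should describe this as a T-DNA-associated reciprocal translocation between chromosomes 3 and 5, balanced at the resolution of our coverage, which most likely arose during transformation. One derivative chromosome carries T-DNA at its breakpoint, and the other formed by direct joining of plant ends. We should report both breakpoints, any small deletions or filler sequence, and any disrupted genes. Junction PCR with Sanger sequencing would supply the exact bases.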